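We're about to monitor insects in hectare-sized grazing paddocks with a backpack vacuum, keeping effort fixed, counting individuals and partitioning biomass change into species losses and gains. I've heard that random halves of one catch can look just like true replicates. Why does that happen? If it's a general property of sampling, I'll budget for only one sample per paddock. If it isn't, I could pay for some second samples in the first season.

The reason isn't settled. Differences within a year may mostly reflect chance detection, or the small grassland plots at the one site where the match is known may simply be an easy case. So pay for second samples in several paddocks.

Combine each pair, halve it at random repeatedly, and compare the resulting losses and gains with the real pair's. If the real values run consistently higher, keep collecting replicates. If they fall within the spread, take single samples, using their halves for both the zero-year baseline and the comparisons between years.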